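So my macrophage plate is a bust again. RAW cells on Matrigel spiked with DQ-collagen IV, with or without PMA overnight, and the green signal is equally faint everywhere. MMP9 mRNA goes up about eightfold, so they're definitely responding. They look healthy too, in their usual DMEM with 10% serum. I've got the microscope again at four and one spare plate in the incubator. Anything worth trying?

The substrate may be the problem. DQ-collagen IV is human collagen, which mouse MMP9 may barely cleave even when active, so set up your next plate with DQ-gelatin. Your MMP9 may well be inactive too. It comes out as the proenzyme, RAW cells often activate little of it, and 10% serum supplies inhibitors such as alpha-2-macroglobulin.

For four o'clock:

- Save some medium, then wash the spare plate gently twice and switch to serum-free, phenol red-free medium, keeping the PMA comparison. Add DQ-gelatin at 25 µg/mL to some wells if you have it. A few hours may be too short, so image again tomorrow.
- Add bacterial collagenase, around 0.2 U/mL, to one collagen-only well now. If it brightens within an hour or two, the substrate and optics work, though mouse MMP9 still may not cut it. If it stays faint, check the FITC settings and remake the gel with fresh substrate at about 25 µg/mL.
- Focus at the cell and gel interface with fixed exposure, since cleavage can be very local and soluble fragments diffuse away.

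If the cells still show nothing, run overnight serum-free medium from wells without DQ-gelatin on a gelatin zymogram. A stronger band near 105 kDa with PMA confirms secretion. Then test that medium on DQ-gelatin with and without 1 mM APMA pretreatment (two hours to overnight at 37°C, away from cells, as it is toxic). Signal only after APMA points to missing activation. If there is little protein, try 100 ng/mL LPS.

The collagen limitation isn't firmly established, so if you need that substrate, first test activated mouse and human MMP9 on both substrates. Mouse enzyme failing only on collagen, while human cuts it, would confirm it.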